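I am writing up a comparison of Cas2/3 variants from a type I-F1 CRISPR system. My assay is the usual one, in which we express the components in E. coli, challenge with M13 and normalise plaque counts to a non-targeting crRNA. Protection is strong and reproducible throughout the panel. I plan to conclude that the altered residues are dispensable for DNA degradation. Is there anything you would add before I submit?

For now, you can claim only that plaques were reduced. M13 can be suppressed by type I-F1 Cascade binding alone, in which case dead and active variants look identical. Your normalisation cannot separate the two steps, because a non-targeting crRNA eliminates both. I would add three things.

1. Measure plaques with the targeting crRNA alone, plus Cas2/3, plus Cascade, and plus both. This behaviour has been characterised in only one system, so yours needs its own test. If Cascade matches the complete system, drop the plaque-based argument.

2. Challenge the strains with a multicopy plasmid containing a PAM and a full, exact match to the spacer. Run non-target transformations alongside, keeping induction and selection for all plasmids on the plates. Interference equals non-target transformation efficiency divided by target efficiency. Collect three or more independent replicates.

3. Plot every variant beside wild type and Cascade alone. This comparison matters most, because Cascade causes substantial plasmid interference itself. Only the surplus reflects Cas2/3, and the controls must differ well beyond their scatter.

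Back any degradation claim with an assay using purified components.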